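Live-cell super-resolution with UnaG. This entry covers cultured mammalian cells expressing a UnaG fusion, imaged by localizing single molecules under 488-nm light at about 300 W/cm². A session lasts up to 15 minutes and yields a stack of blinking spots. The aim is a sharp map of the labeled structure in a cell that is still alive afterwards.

A quick run in aerated medium gives a sparse, imprecise map, possibly of a cell the light has frozen.

1. Add glucose oxidase (560 µg/mL) and catalase (400 µg/mL) to strongly buffered medium containing 2% glucose just before imaging. Although UnaG darkens by photo-oxidation, scavenging oxygen preserves blinking, slows off-switching about fivefold and yields more photons.
2. Include 0.3–1 µM bilirubin, because fresh ligand restores fluorescence.
3. Check intracellular movement for several hours afterwards. This mixture protects illuminated cells, but the survival evidence covers only one cell line.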